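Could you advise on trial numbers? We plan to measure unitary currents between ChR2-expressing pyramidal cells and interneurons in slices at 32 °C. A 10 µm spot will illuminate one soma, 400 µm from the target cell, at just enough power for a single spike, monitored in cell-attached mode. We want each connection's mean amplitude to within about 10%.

Barely sufficient stimulation matters when it acts directly on the output site. Dim flashes on terminals can give late, miniature-sized successes, probably because slow depolarization reduces calcium entry. Labs disagree about this, so whenever you illuminate terminals, check their recruitment curves and measure on the plateau.

However, that requires light at the terminal. Yours lie hundreds of micrometers from the spot and receive an ordinary propagated spike, so you can keep your power setting and budget trials normally. Average all sweeps with one presynaptic spike, including release failures. For a 10% standard error, divide the coefficient of variation by 0.1 and square it: a value of 0.7 needs about 50 sweeps.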